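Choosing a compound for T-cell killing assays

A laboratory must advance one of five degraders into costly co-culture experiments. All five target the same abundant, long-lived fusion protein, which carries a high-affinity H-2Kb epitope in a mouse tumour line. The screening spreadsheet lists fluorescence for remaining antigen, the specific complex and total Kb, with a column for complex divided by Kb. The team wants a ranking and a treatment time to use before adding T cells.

A ranking taken from the ratio column could penalize the best compound. Class I molecules require peptide for efficient export and stability, and peptide supply can be limiting. A degrader that rapidly converts stored antigen into strong binders may therefore raise total Kb. Dividing by that total shrinks each compound's induction by its own fold increase in Kb, and rejecting compounds that raise Kb compounds the mistake. Build the ranking as follows.

1. Sample from about 30 minutes to a day. Presentation can peak near two hours and fade as the antigen pool empties, so overnight readings can undervalue fast degraders.
2. Measure antigen, specific complex, total Kb and total H-2Db, using allotype-specific antibodies. Db serves as the allotype that does not bind the epitope.
3. Compare every compound with vehicle in expressing and parental cells. Include cells with untagged antigen, whose abundance and presentation should not change.
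4. Subtract stained antigen-free fluorescence from the complex signal. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated), and tabulate allotype totals separately.
5. Judge specificity from the pattern. A rise confined to Kb in cells with degradable antigen supports increased peptide supply and should not count against a compound. A parental rise indicates an antigen-independent effect. If both allotypes rise only in expressing cells, investigate additional epitopes or consequences of target loss.
6. Rank the specific compounds by background-subtracted complex signal, and time the co-culture to cover the winner's peak.

If the contribution of stored antigen matters, use inducible expression. Withdraw inducer, confirm that the transcript has fallen, and add degrader. Compare this with starting induction and degradation together.

Evidence for rising totals is narrow, and no general effect size is established. Totals may stay flat with scarce antigens, weak binders or saturating peptide supply, so measure them without demanding either outcome.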